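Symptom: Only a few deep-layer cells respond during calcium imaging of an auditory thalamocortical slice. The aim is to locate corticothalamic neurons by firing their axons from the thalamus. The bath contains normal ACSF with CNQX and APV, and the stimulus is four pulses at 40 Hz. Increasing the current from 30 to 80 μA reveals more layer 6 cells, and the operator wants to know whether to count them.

Action: Count them. Extra responders are misleading when stimulation sets off UP states, recurrent bursts that can begin below the current needed for direct spiking. Mapping synaptic targets then calls for high-divalent ACSF. This bath, however, contains CNQX and APV, which block the excitatory transmission those bursts require. The stronger stimulus is simply reaching more axons. Keep the present solution, average at least nine trials, and score cells whose ΔF/F passes three baseline standard deviations. Neurons whose axons were cut during slicing will be missed.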